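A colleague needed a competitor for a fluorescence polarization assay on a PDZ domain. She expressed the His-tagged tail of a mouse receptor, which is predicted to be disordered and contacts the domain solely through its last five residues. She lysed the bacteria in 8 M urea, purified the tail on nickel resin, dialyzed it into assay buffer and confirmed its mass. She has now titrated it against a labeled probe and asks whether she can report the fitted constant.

Yes, she can. Urea is a concern when a fragment binds through two separated motifs, because local structure may position them to bind together and may not return after dialysis. Such a fragment calls for native purification and a test of occupancy at the weaker motif's pocket. Her tail binds through one five-residue motif, so it has no arrangement between motifs to lose and should tolerate denaturation. With the urea removed and the mass confirmed, she should report the constant and its uncertainty as usual.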